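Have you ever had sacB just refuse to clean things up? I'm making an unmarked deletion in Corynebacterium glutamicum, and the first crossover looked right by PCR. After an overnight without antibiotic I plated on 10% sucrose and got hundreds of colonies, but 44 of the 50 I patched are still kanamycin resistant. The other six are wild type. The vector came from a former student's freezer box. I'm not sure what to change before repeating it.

Your kanamycin-resistant colonies most likely still carry the plasmid with an inactive sacB. This is common in C. glutamicum, where insertion sequences hop into the gene, and an early mutant can take over an overnight culture. The freezer stock could also be faulty, or the plates too weakly selective.

Before repeating, spot dilutions of several independent integrants on fresh plates with and without 10% sucrose, including kanamycin in both. Good integrants should plate at least a thousandfold worse on sucrose. If all grow well, sequence the whole plasmid and remake the plates with filter-sterilized sucrose. If they are sensitive, amplify sacB and its promoter from a few escapers, where a larger product indicates an insertion.

Then take three or four sensitive integrants, grow them separately without antibiotic for about four to six hours, and plate dilutions on sucrose. Patch 100 to 200 colonies, including small, late ones, and test the kanamycin-sensitive ones with primers outside the homology arms.

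Six wild types are too few to conclude that the gene is essential, but they do suggest a bias. Check that the arms are similar in length, about 500 to 1,000 bp, and use integrants from each side if possible. If 30 or so resolved clones are all wild type, try deleting with a complementing copy present, or use CRISPR interference.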